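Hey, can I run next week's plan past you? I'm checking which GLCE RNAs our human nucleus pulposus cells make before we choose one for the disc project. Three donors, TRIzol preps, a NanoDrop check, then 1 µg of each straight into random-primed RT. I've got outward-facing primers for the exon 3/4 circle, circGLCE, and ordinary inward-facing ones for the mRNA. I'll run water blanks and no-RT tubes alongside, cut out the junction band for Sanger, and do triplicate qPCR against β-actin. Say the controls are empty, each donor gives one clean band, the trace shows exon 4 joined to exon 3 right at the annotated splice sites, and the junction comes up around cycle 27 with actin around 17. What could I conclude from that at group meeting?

There's no RNase R step, so the thing to weigh is whether a linear RNA could give you that junction. Reverse transcriptase can switch templates, but it tends to jump at short repeats, and would be unlikely to give one clean product exactly at annotated splice sites in three donors. An exon duplication shared by all three is improbable. Trans-splicing remains formally possible, but back-splicing is much the commoner source of such a join, and you're detecting a recognised circle. Your empty controls cover genomic DNA and reagent contamination.

So you can say that cells from all three donors express the exon 4 to exon 3 back-splice junction expected for circGLCE, confirmed by sequencing. Ten cycles behind actin puts it at roughly a thousandth of actin's level, assuming similar efficiencies, which is modest but comfortably measurable. That's enough to make it a candidate for the disc project. If you choose it, RNase R resistance would be the usual direct evidence of circularity to add when you characterise it.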